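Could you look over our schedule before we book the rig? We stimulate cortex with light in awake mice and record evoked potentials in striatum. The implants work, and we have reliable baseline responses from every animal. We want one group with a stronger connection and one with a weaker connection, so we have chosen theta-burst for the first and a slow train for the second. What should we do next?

Book a pilot first, because both groups could end up unchanged. These slice protocols succeed in some awake preparations and fail in others. With mouse orbitofrontal input to dorsomedial striatum, expect roughly control-level responses after theta-burst or 5 Hz, but strong depression after five minutes at 60 Hz. Evidence is thin and labs disagree, so test your own pathway. Record half an hour either side of each candidate, alongside controls given test pulses alone. Calculate each mouse's percentage change, and adopt a protocol only if its group clearly differs from controls.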